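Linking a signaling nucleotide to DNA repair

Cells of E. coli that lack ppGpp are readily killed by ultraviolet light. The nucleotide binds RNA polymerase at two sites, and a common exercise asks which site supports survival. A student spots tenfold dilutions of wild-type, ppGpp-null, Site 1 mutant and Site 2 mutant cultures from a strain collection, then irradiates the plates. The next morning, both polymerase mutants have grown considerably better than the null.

Read the genotypes before concluding that the sites are redundant. The traditional Site 1 allele, β′ R362A R417A K615A with ωΔ2–5, was based on low-resolution structures. It preserves the hydrogen bonds that recognize guanine, so its mild defect can conceal a major role.

The informative allele is β′ K615A I619A D622A Q623A with intact ω. It removes a backbone contact, packing against the base, and recognition of the base's edge. Cells carrying it are almost as sensitive as cells without ppGpp.

Validate it in the elongation complex by titrating purified complexes against 0.1 µM radiolabeled ppGpp and spotting onto nitrocellulose. Wild type should yield a binding curve, whereas mutant binding should be too weak to fit. In single-round transcription, ppGpp should no longer enhance pausing.

Now repeat the plates at several doses. The pocket mutant should be damage-sensitive yet grow without amino acids. The Site 2 mutant, β′ N680A K681A, should show the reverse pattern. Spots rank strains but give no precise fold difference. If you also follow lesion removal, sample within 40 minutes, because mutants largely catch up by one hour.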